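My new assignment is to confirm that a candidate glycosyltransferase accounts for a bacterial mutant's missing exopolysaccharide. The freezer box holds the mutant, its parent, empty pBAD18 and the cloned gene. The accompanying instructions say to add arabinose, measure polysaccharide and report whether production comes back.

Following those instructions alone, I could discard the right gene. Promoter leak might restore production while induction shuts it down again. I will therefore give both parent and mutant each plasmid, omit glucose, and run zero and 0.2% arabinose, comparing yield per cell at equivalent growth phase. I will read the zero flasks first and accept reproducible rescue there. Should the induced gene impair the parent's production or growth relative to empty vector, I cannot trust a negative at that dose. Some genes do need induction, so I need both conditions.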